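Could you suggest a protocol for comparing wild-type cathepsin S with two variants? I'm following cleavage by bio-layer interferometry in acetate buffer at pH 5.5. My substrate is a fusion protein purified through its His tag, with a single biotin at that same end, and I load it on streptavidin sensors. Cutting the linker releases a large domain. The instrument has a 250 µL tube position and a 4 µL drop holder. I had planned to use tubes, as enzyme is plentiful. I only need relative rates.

Your substrate is anchored through biotin and streptavidin, which hold firmly at pH 5.5, so go ahead with tubes.

This pH causes trouble when a His tag is what holds the substrate on a Ni-NTA sensor. Acid weakens that attachment, and intact protein leaches into a tube, mimicking cleavage. In that case, one follows the tube wash with a final wash and digestion in 4 µL drops, where net loss essentially stops. Your His tag plays no part in capture, so you have no need for that arrangement.

1. Prepare one reaction buffer for the baseline, washes and enzyme dilutions, including any reducing agent the enzyme needs. Keep temperature and shaking constant.
2. Record a 30-second baseline in a 250 µL tube.
3. Load the biotinylated substrate to the same height on a fresh sensor for each run.
4. Wash for 60 seconds in a tube, then record 30 seconds in a fresh tube of buffer.
5. Transfer to a tube of enzyme and record the decline.
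6. Fit the initial slope, trying about 2 to 10 seconds and adjusting the window to keep it linear. The rate is −Δsignal/Δtime in nm/s, less the rate in buffer alone.

Check that buffer and fully inhibited enzyme each give a nearly flat trace. Streptavidin is itself a protein, so also expose a sensor without substrate to active enzyme to confirm that the coating is not being cut. Leave out blocking proteins that the enzyme could digest.

Run a dilution series and choose a concentration at which rate is proportional to enzyme for all three proteins. Then divide each variant's mean corrected rate by the wild-type mean. Some signal will remain after digestion because the biotinylated fragment stays attached. If you later want Km and kcat, use a solution assay, since surface substrate concentration is poorly defined.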